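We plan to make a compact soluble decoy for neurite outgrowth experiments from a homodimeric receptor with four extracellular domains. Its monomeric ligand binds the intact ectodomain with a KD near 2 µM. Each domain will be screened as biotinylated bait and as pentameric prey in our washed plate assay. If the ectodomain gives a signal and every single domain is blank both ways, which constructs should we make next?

1. Hold off on new constructs and test the existing domains by surface plasmon resonance (SPR). A domain from a homodimeric receptor can fail in both plate orientations yet show roughly intact affinity when immobilised on a chip.
2. Capture about 150 response units of biotinylated tag alone on a streptavidin chip, to measure background.
3. Load each domain and the intact ectodomain in separate flow cells to 150 × construct mass / tag mass, so that molar amounts are comparable.
4. Gel-filter the ligand just before use to remove aggregates. Inject 0.2 to 20 µM at 20 µl/min, bracketing the intact KD.
5. Regenerate between cycles and confirm that duplicates superimpose, which shows that the surface survives.
6. Fit reference-subtracted plateaus to R = Rmax × C / (KD + C), where C is ligand concentration and Rmax is the saturating response. If the intact control fails, fix the assay.
7. If only the ectodomain binds, raise domain density and assess folding before cloning pairs or forced dimers. Otherwise, start the decoy design from the smallest fragment that binds saturably with near-intact affinity.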